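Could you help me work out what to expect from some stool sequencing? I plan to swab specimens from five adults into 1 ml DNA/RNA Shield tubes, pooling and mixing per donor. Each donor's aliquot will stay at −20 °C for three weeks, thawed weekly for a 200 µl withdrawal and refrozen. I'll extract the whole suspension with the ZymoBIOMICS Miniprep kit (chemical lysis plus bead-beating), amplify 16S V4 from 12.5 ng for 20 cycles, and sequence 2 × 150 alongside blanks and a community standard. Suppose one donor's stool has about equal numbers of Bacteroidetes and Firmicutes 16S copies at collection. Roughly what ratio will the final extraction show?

The step most likely to raise concern is the weekly thaw. In untreated stool, freezing can rupture Gram-negative Bacteroidetes more readily than thick-walled Firmicutes, and nucleases can then destroy the released DNA. To turn 1:1 into 1:2, you would have to selectively lose half the Bacteroidetes templates. Shield does lyse cells itself, but it also inactivates nucleases, and you extract the whole suspension, so released DNA still gets counted. Three or so thaws will also cause very few breaks within a target only about 300 bases long.

The swab and tube could retain a little material, but there is little reason for them to remove much of one phylum from such a DNA-rich sample. The withdrawals reduce volume without changing composition, provided you thaw fully and mix first so that settled cells and dissolved DNA are sampled together. Shield is compatible with your kit, whose cleanup removes it along with most stool PCR inhibitors.

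That leaves ordinary extraction and amplification bias. Incomplete lysis would undercount Firmicutes, but bead-beating addresses this, and your community standard should reveal a substantial shortfall. Standard V4 primers cover both phyla well, and 20 cycles from 12.5 ng is gentle amplification. Since your starting ratio is already expressed in 16S copies, differences in operon number need no correction.

I would expect the final extraction to show roughly 1:1 Bacteroidetes to Firmicutes. Ordinary method bias might give something like 40:60 or 60:40, as a rough guide, but the storage and thawing should add little.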